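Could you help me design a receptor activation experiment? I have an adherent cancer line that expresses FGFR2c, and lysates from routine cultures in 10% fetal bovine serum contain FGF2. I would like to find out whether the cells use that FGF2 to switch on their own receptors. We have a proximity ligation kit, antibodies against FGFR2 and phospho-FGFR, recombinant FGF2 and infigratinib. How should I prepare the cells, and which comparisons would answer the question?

The customary design starves every well overnight to lower background, but that can also suppress the FGF2 you are investigating. Added ligand would still activate the receptor, making a false negative look convincing. Build your experiment around normal serum instead.

1. Culture the cells for roughly 48 hours, until 60–70% confluent.
2. Rinse them, then feed the main group fresh 10% serum and a comparison group 0.5% serum. Leave both for 16 hours.
3. During the closing 30 minutes, treat four wells per group with vehicle, FGF2 at 10 ng/mL with vehicle, infigratinib at 300 nM, or ligand with inhibitor. Keep heparan sulfate at 5 µg/mL throughout.
4. Incubate further full-serum wells overnight with an FGF2-neutralizing antibody or matched IgG. Begin at 25 µg/mL and titrate, as that amount comes from organoid work. Choose a host species your probes will not bind.
5. Fix for 30 minutes with 4% paraformaldehyde. Run the assay with your antibody pair and with each antibody alone, then divide puncta by nuclei.
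6. Stain for FGF2 in both groups, using wells that received no recombinant ligand. You need this measurement to interpret any negative.

Look for cellular FGF2 together with strong resting signal that infigratinib reduces. Extra FGF2 may barely raise an already saturated response. If ligand and resting signal both drop in low serum, yet stimulation still works, starvation has probably broken the loop. If ligand is maintained, low serum is a valid, cleaner setting.

Next, address serum as a possible source of activation. See whether the signal outlasts a wash and 30 minutes in low serum. Neutralization identifies the ligand, and knocking down FGF2 establishes whether your cells provide it.

Support for this starvation effect is slim and reports conflict, with some FGF loops continuing without serum. Compare both groups before settling on a medium.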